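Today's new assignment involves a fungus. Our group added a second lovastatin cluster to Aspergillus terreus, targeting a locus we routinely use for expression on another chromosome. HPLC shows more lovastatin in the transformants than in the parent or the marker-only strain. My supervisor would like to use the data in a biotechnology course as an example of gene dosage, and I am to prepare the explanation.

Can I really call this dosage? The new cluster has different neighbors and possibly different chromatin, and the marker-only strain tells me nothing about how a cluster behaves there. One copy at that locus might yield as much as our transformants, or no more than the parent.

To find out, I need to remove the original cluster, regulator and resistance gene included, and see lovastatin vanish. Then I'll target an identical cluster to our expression locus, checking the junctions and confirming that just one copy went in. I'll grow several independent isolates in the same run as the marker-only and two-copy strains.

If the moved cluster gives marker-only titers while two copies give more, we have our teaching example. If it equals two copies, the move alone is sufficient, though both might be short of precursor. A value partway suggests a share for each.

The evidence I know comes from Streptomyces and is limited and mixed even there, so I must check this fungus directly. Until then, my slide will leave both causes open.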